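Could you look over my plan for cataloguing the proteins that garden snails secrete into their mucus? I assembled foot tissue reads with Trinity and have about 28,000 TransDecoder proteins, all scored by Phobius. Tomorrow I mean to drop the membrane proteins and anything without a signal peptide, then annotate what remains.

Hold on to the apparent membrane proteins for one more pass. TransDecoder sometimes starts translation too early, and the added residues can make Phobius report a real signal peptide as a transmembrane helix. Wherever a protein lacks a signal peptide but has a helix starting in roughly the first 70 residues (an untested cutoff), trim it to the nearest methionine upstream of that helix. Run Phobius again, add those that gain a signal peptide to your positives, and then filter. Flag these additions and compare their starts with homologs, because shortened membrane anchors can also pass.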